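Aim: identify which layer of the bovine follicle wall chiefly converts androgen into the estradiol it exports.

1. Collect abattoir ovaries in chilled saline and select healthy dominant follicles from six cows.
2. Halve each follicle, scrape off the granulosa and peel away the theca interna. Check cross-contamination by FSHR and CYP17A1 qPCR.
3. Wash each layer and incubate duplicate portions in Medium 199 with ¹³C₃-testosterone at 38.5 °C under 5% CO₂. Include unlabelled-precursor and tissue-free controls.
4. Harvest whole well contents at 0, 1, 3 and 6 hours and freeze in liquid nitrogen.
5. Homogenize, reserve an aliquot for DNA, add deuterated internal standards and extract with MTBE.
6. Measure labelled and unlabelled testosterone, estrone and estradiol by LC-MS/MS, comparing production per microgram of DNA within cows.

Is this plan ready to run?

A comparison between layers could be flattened if the more active one exhausted its precursor. As a rough illustration, one millilitre of 100 nM testosterone contains about 30 ng, while a million active granulosa cells might convert a few nanograms per hour. Depletion by six hours is therefore possible, depending on loading. However, remaining labelled testosterone is measured at every harvest, so a plateau would be recognisable and the earlier samples would still rank the layers.

Theca makes its own androgen, which could dilute the tracer and understate its aromatase activity. Measuring unlabelled testosterone, estrone and estradiol addresses this, because substantial conversion of endogenous precursor would appear as unlabelled estrogen accumulating above the starting level. Conversely, isolated granulosa loses its thecal androgen supply, but the added testosterone replaces it. Existing aromatase should remain active over the first few hours without added FSH.

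Access to substrate also differs between scraped cells and peeled sheets. Diffusion through roughly 0.2 mm of tissue takes minutes to tens of minutes, which is short beside the full incubation. The same reasoning supports harvesting whole wells, since estradiol crosses membranes readily and is not held in secretory granules. Net synthesis is therefore a reasonable measure of what each layer makes available for export. Estradiol carried over from follicular fluid is unlabelled, and the ring carbon labels of the usual tracer survive aromatization.

Adherent granulosa could give the theca some apparent activity, but the FSHR measurement should reveal contamination large enough to change the ranking. Production per microgram of DNA describes activity per cell rather than per whole layer. Even so, cell numbers in the two layers probably differ by only a few fold, against an expected aromatase difference of roughly tenfold or more in favour of granulosa.

None of these risks seems likely to misidentify the main converting layer. The plan is ready to run as written, and confidence that it will give an interpretable answer is fairly high.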